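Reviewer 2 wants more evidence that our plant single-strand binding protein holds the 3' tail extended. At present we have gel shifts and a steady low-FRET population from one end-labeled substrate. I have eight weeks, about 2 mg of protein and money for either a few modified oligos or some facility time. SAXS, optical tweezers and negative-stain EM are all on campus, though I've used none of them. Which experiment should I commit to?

I'd buy the oligos and do a FRET distance series, moving each dye in turn. It uses a method you already have working, needs little protein and addresses the weakness in your evidence, which is that one low-FRET value could reflect extension, a tail looping back to the duplex away from your acceptor, a loose wrap that separates the ends, or an effect on the dyes.

Keep the tail length and sequence constant. With the donor at the tip, compare acceptors at the duplex junction and roughly 4 and 8 base pairs inside. Each step shifts the dye along and around the helix, which can expose looping if your protein allows it. Then, with the junction acceptor, move the donor to roughly 8, 13 and 18 nucleotides along the tail, dropping one if money is short. Adjust these to cover the protein's footprint. Sharing one biotinylated acceptor strand across the donor series keeps the cost down. Order now with HPLC purification, since internal labels can take a few weeks.

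Measure each construct alone and with saturating protein in the same buffer, aiming for a few hundred molecules per condition across three days. Use frames of 100 ms or shorter and count traces with high-FRET spikes, which histograms hide. Spikes that survive washing out free protein, with the complex still bound, suggest looping. Extension predicts quiet traces at all three acceptors and lower FRET than in free DNA, falling steadily with separation, whereas wrapping tends to give a plateau or rebound. Add a titration on the most responsive construct, because binding mode can change with protein loading. E. coli SSB makes a useful wrapping control if your tail is long enough, about 70 nucleotides in high salt.

Confirm by gel shift that the labels don't weaken binding, and check the acceptor by direct excitation. Calculate gamma separately for free and bound DNA, since nearby protein can brighten Cy3 and mimic extension. Allow three weeks for delivery, three for measurements and two for repeats and writing.

If the reviewer explicitly demands an independent method, choose SEC-SAXS instead, provided the complex is homogeneous and stays soluble at a few mg/mL. It could consume most of your protein, and separating the DNA's shape from the protein's takes modeling. Tweezers are better for a protein that coats long DNA, but are risky to learn in eight weeks. Negative stain won't resolve the tail, so it only helps if you expect a filament.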